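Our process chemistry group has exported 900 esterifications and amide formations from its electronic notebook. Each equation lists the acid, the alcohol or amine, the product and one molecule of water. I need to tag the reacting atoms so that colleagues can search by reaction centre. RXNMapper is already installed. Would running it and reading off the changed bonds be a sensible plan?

Yes, go ahead. RXNMapper becomes a concern when a product contains atoms that no listed reactant supplies, as in bare substrate–metabolite pairs. There it can assign existing atoms to added groups and invent bond changes. Your equations include both partners and the water, so they balance and every product atom has a source. Its poorer performance on metabolite pairs gives you no reason to switch. Map the complete equations, tag the atoms at bonds formed or broken, and make your normal spot check, including some low-confidence mappings, before building the index.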